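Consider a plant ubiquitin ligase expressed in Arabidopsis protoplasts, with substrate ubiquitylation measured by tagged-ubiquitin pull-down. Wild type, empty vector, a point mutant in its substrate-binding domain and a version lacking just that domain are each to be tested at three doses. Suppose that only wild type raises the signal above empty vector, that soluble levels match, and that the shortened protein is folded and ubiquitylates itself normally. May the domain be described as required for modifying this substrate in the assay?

Begin with what produces the signal. The pull-down collects substrate modified by the cell's own enzymes as well as by the added ligase. If S is the modified-substrate signal divided by substrate input, the added ligase's contribution is

A = S(construct) − S(empty vector).

This contribution depends on how much soluble ligase is present, whether it is folded, and whether it has the parts needed to act on the substrate. To attribute a loss to one missing part, the other factors must be accounted for.

A point mutant alone cannot do this, because the altered domain is still attached. Nor can a bare catalytic core, which may lack several useful regions. Human DTX2 overexpressed in HEK293T cells is a case in point: its WWE point mutant does not induce tankyrase-fragment modification and its core does not bind, although a deletion of only the WWE domains does both. The difficulty arises when necessity is inferred without such a deletion.

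Here the deletion is already included, and the argument proceeds in four steps.

1. Calculate A for each construct at each dose. Under the supposition, it is positive for wild type, so the assay detects the added enzyme.
2. Compare samples with equal soluble ligase. The deletion has A near zero, so a shortage of protein does not explain the loss.
3. Consider the state of the shortened protein. It is folded and modifies itself normally, so general structural or catalytic damage does not explain the loss either.
4. Identify what remains different. Only the domain has been removed, and its removal gives the same outcome as its mutation.

The ordinary interpretation therefore holds, and no further construct is needed to support it. Report that the domain is required for ubiquitylation of this substrate in the protoplast assay.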